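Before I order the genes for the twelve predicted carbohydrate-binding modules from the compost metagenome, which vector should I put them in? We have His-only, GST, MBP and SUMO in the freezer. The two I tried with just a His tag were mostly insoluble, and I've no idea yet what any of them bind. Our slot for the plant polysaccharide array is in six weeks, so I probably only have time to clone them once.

I would use SUMO, provided your vector also carries a His tag. It often improves solubility, is small and monomeric, and has no known carbohydrate binding. MBP is generally the stronger solubiliser, but it binds maltodextrins and starch, which is awkward when screening unknown modules against plant polysaccharides. GST dimerises, which can help reveal weak binding, but it is less dependable for rescuing insoluble proteins.

Before ordering, check the domain boundaries against AlphaFold models, because a clipped strand could explain your first two failures. Remove signal peptides, leave a few native residues at each end and optimise the codons for E. coli. Design the ends to fit both the SUMO and MBP vectors, so you can clone a backup set on the same afternoon. Include a characterised module, such as CBM3a for cellulose, as a positive control.

Test all twelve in small BL21(DE3) cultures, inducing at an OD600 of about 0.6 with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C. Try SHuffle for any with predicted disulfides. Allowing two weeks for synthesis, one for cloning and two for expression and nickel purification leaves one spare.

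Keep the tag on for the array and detect with anti-His, after checking that the facility supports it. Start at 5 and 50 µg/mL in TBS with 2 mM calcium chloride, since some modules need calcium, and run His-SUMO alone alongside.

For any that are soluble only with MBP, include 10 mM maltotriose during binding and detection and 1 mM in the washes, and check the block with an MBP-only control. Maltose competes more weakly and can leave the tag bound to starch fragments. Maltotriose may also mask a real starch binder, so judge starch binding by those modules only after removal of the tag.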